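Why do we ask how your samples were raised? Some Haemophilus bacteria started with little heme grow normally at first in depleted medium, yet give unusable RNA, probably because their reserves are failing. Yeast kept longer in slow continuous culture later needs more sugar just to stay alive, for unknown reasons. Both seem ready for testing while carrying hidden effects of their upbringing.

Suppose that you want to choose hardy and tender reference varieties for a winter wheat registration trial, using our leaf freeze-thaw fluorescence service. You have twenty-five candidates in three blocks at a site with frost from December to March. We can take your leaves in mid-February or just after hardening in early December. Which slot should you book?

The procedure is identical, but the material's experience differs, and its effects survive the trip to any laboratory. Your field serves as the starter culture, and the booking sets the holding time. December leaves generally track survival poorly, so your references could be mislabelled. Although waiting harms the yeast, it helps here, possibly because leaf membranes need natural freezing to reflect whole-plant tolerance.

Book February, and send ten undamaged leaves per variety, collected across blocks before spring growth. In your report, check that reaction-centre density, trapping and electron transport per cross-section each correlate negatively with dissipation across varieties. This needs no survival data. Rebook for later if signs are mixed or positive, and verify the chosen references by whole-plant regrowth.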